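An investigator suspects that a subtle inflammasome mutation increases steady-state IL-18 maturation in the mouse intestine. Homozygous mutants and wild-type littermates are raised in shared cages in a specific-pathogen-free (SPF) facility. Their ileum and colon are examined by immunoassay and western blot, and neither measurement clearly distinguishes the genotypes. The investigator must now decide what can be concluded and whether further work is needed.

**Question 1. Do these well-controlled data show that the mutation has no effect?**

No, they are inconclusive. The resident microbiota induce substantial IL-18 in both genotypes, which can obscure a small mutation-driven amount. Littermates and shared cages make the comparison fair without lowering this background. In germ-free mice, wild-type IL-18 can all but disappear while the mutant's continues, making the difference visible. Had the SPF tissues already differed, rederivation would be unnecessary for detection.

**Question 2. How should the investigator proceed?**

Begin with serum IL-18 from the existing mice, which may differ even when tissue does not. Next, have a gnotobiotic facility place heterozygous embryos in germ-free foster mothers, and intercross the resulting animals to produce homozygous and wild-type littermates. This takes several months. Maintain them in isolators until collection, using culture and 16S PCR to confirm sterility.

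Study four groups of matching age and sex: germ-free mutants, germ-free wild types, SPF mutants and SPF wild types. Choose numbers from pilot variance. Collect serum and snap-freeze flushed, weighed, whole ileum and colon, since epithelial preparations may reveal only precursor. Measure all groups together, express IL-18 per tissue weight or total protein, and give each mouse its own blot lane. Finally, estimate mutant minus wild type for each segment and housing condition. The germ-free difference minus the SPF difference is the interaction that tests masking.

**Question 3. What would be convincing, and what would remain uncertain?**

Wild types should have far less IL-18 when germ-free. Germ-free mutants should exceed their littermates in the cleaved 18 kDa band, because a higher immunoassay value could merely reflect more 24 kDa precursor. Even then, caspase-1 dependence, the producing cells and any disease remain unestablished. The approach rests on sparse evidence, and masking is not a proven mechanism. Some mutations may need microbial ligands to act, so both housing conditions must be examined.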